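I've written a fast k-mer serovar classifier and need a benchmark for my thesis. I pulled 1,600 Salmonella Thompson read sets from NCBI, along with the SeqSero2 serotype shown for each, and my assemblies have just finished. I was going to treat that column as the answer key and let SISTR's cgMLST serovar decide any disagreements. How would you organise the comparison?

Scoring against the downloaded column is customary, but your own SeqSero2 run may not reproduce it. Allow for something like one call in twenty changing, mainly to a single serovar, which could explain most of your classifier's apparent mistakes. That figure is poorly established across serovars, so measure it for Thompson.

Run SeqSero2, SISTR and bettercallsal on everything, and keep each call separate. For every pair of sources, including your classifier, divide matches by isolates compared. Sort conflicts by serovar and antigen, counting partial formulas apart. Put aside likely mixtures showing several bettercallsal serovars and SISTR warnings.

Drop your proposed tie-breaker. The cgMLST serovar is borrowed from the closest reference, so a relative with different flagellin can still come back as Thompson. Instead, build a fliC, fljB or rfb tree, according to the disputed antigen, with uncontested isolates and confirmed references. Then cluster the allele profiles and, separately, gene content.

Rename groups where local calls, tree and clusters agree. Leave those supported only by similarity unresolved, and report concordance both including and excluding them.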